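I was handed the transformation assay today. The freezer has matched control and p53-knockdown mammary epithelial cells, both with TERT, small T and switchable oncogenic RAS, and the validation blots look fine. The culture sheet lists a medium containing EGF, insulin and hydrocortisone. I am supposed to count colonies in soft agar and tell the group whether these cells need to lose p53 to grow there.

A rushed answer could dismiss p53 when my medium had simply let the controls grow. With those supplements present from the start, intact p53 may do little to prevent colonies, leaving knockdown nothing to add.

The opening three days therefore need most of my attention. I'll expand uninduced cells, wash off the old medium, and make the bottom agar, top agar and overlay with inducer but none of the three supplements. From day 3, I'll give complete medium and fresh inducer every two or three days, then count around week three.

I can't assume that timing transfers, since it has support from just one mammary system. Both lines will also get fully supplemented and uninduced wells. I'm looking for sparse controls beside abundant knockdown colonies. Crowded controls would send me looking for stray growth factors and trying a longer wait, while universally empty wells would prompt a viability check and a shorter one.

Adherent dishes will let me check RAS induction and survival without supplements. My write-up must mention the deprivation, because I may partly be measuring stress tolerance.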